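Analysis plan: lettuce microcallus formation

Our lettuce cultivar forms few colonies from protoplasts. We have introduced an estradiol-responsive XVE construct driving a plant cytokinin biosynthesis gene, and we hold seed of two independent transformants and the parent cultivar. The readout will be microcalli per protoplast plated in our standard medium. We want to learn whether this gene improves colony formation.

**Primary contrasts.** Each transformant will be tested against the parent receiving the same treatment, beginning with untreated and solvent wells. Cytokinin acts at low concentrations, so background transcription from XVE might supply the whole benefit. An estradiol-to-solvent ratio would divide that benefit out, and a genotype-by-dose interaction would also miss any gain shared across doses.

**Layout.** All genotypes will be isolated together and plated at one density on three occasions. Apart from untreated wells, each will receive 0, 0.1, 1 or 5 µM estradiol in matched DMSO, either at plating or shortly before divisions begin, as judged in a pilot culture. The later addition may be more effective. These settings rest on limited Arabidopsis evidence and may need adjusting.

**Model.** We will fit efficiency with isolation as a block and apply Holm correction to the genotype contrasts. Comparisons within a transformant will serve to choose dose and day.

**Interpretation.** We will plot efficiency against RT-qPCR expression. Raised transcript and efficiency in both uninduced transformants would support a benefit from low expression.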